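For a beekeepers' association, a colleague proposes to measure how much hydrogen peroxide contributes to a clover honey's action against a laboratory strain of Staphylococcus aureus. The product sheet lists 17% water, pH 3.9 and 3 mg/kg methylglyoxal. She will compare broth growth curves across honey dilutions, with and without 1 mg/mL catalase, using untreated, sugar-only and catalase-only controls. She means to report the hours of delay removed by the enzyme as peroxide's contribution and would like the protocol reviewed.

Her interpretation is appropriate for this honey. The same protocol would need more controls for a sample rich in methylglyoxal (MGO). Catalase at 1 mg/mL usually shortens the delay that reagent MGO causes in broth, so its effect on a honey like manuka could overstate peroxide activity. Although that rescue is not established within real honey, one would then test matched MGO with and without catalase and regard the peroxide figure as an upper estimate.

The deciding detail is the 3 mg/kg on her product sheet. At 32% w/v, this honey supplies just under 1 mg/L MGO, and weaker dilutions supply less. There is no meaningful MGO inhibition to rescue, whatever the mechanism of the rescue may be. She can proceed as follows.

1. Prepare fresh honey dilutions in broth at 1, 2, 4, 8, 16 and 32% w/v, with sugar solutions to match.

2. Set up replicate wells of each honey dilution with and without 1 mg/mL catalase, together with the three planned controls. In spare honey broth, confirm that the enzyme clears added peroxide.

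3. Inoculate at 1,000 CFU/mL and record absorbance at 595 nm every hour for 24 hours.

4. Find the time at which each well reaches 10% of maximal absorbance. Final density is a poor guide because delayed cultures usually catch up.

5. Check that catalase alone leaves growth essentially unchanged, and use the sugar wells to see how much delay sugar accounts for.

6. At dilutions where both sets grow, subtract the time with catalase from the time without it. Where honey prevents growth altogether, record that outcome separately, since it gives no measurable delay.

The protocol is approved as written. She should give the association the difference at each usable dilution, with its replicate scatter, as the peroxide contribution.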